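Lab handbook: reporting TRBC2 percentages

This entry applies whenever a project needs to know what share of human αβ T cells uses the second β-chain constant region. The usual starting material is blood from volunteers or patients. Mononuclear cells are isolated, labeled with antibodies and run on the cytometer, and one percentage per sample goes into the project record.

1. Stain TRBC1 alongside TRBC2. Some clones, including SAM.2, can miss positives, while TRBC1 alone can show spurious dim subsets in patients.
2. Test your reagent on healthy donors, because performance differs between laboratories. Expect two distinct clusters and at most about 3% double negatives.
3. Divide TRBC2+ events by all live, single CD3+TCRγδ− lymphocytes. Using only single positives hides missed cells without removing the bias.
4. Lacking a validated stain, infer TRBC2 from the TRBC1-negative fraction only for healthy, resting cells with two clean peaks, since tumors may lack both chains.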